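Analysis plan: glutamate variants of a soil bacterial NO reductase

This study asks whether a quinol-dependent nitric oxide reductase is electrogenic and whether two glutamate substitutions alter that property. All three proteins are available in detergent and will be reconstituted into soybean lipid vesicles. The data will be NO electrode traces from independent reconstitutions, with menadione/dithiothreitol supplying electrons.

Reagent validation will precede all vesicle analysis. Valinomycin can inhibit such reductases directly, so the customary valinomycin-plus-protonophore treatment could make an electrogenic protein appear electroneutral. Because evidence for generality is limited, each protein will be assayed in detergent with valinomycin, CCCP, both and solvent under working conditions. We will calculate f = treated rate / solvent rate.

Fresh vesicles will receive only a protonophore with f near 1, provisionally 10 µM CCCP. The primary outcome will be uncoupled rate / coupled rate, from separate traces followed to exhaustion. Both slopes will be taken at one NO concentration near the optimum, expected around 5–10 µM, since substrate inhibition can disproportionately lower the uncoupled rate.

Donor artefacts will be checked using phenazine methosulfate/ascorbate and a non-electrogenic cytochrome c-dependent NO reductase. To account for batch quality, each ratio will be divided by the oxygen ratio of co-reconstituted aa3-type oxidase before variants are compared.

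Reproducible unnormalised ratios near 2 will support electrogenicity without identifying a proton pathway. Ratios near 1 will prompt direct membrane potential measurements.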